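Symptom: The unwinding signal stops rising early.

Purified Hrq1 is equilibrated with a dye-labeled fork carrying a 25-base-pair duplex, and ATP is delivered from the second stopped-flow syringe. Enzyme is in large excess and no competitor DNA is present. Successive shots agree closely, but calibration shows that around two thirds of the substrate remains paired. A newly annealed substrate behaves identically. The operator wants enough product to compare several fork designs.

The usual response is to add a capture strand or blame poor processivity. Both leave the starting procedure untested, and a capture strand may sequester the helicase. Hrq1 can give about twice the yield simply by encountering ATP ahead of DNA, even when it is already monomeric.

Rearrange the syringes first. Hold Hrq1 with ATP and magnesium for five minutes at 37 °C, then fire against the fork. Collect matching DNA-first shots with an equal hold. Keep final conditions identical, for example 100 nM Hrq1, 2 nM fork, 2 mM ATP and 10 mM magnesium. Allow for early ATP consumption, estimated as basal kcat × syringe enzyme concentration × hold time, but do not assume extra ATP helps.

Compare summed amplitudes and rates from exponential fits. Any improvement should be absent with ATPase-dead protein. Quote the order, substrate and turnover regime with every yield.

If nothing changes, pursue reannealing, inactivation or ATP depletion. The mechanism is unresolved, and other helicases need their own paired test.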